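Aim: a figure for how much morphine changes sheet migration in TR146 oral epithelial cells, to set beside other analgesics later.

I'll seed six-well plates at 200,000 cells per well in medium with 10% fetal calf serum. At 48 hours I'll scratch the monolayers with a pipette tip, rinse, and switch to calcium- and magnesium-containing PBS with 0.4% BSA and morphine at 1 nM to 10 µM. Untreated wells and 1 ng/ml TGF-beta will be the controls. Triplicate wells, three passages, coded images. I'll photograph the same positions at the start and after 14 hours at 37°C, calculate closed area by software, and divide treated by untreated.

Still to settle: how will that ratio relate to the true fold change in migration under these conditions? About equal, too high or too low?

Let's start with what the camera measures, which is bare plastic becoming covered. Migration does that, including the spreading of cells at the edge, but so can division. If morphine did nothing to movement, we would expect a ratio of one unless it changed cell number or attachment.

Could division distort the ratio? Equal growth in both groups would pull it toward one, while morphine-driven growth would inflate it. But we are allowing only 14 hours, less than a typical cell cycle, in PBS without serum or free amino acids. Some cells already committed to dividing will finish, but there is little material for making new cell mass. To mimic even a 30% effect, growth would have to supply a substantial share of the covered area, which is unlikely here. Adding mitomycin would buy us little.

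Could the buffer hide a response by making the sheet retract or detach? Starvation will probably slow the cells, but calcium and magnesium support their junctions and adhesion, and both groups share the same conditions. Slower movement alone doesn't bias the ratio. We would need appreciable cell loss or almost no control closure, and the images and TGF-beta wells should reveal either. Our seeding is fairly light, so we should confirm confluence before scratching.

Finally, a gap that closes early stops recording movement and compresses the ratio. With a pipette-tip wound hundreds of micrometres wide and starved cells, complete closure in 14 hours is unlikely, and we would see it directly.

So we should expect the ratio to be about equal to the true fold change in sheet migration. We can use starting area minus final area over equal lengths of scratch, and report it as migration over 14 hours in PBS with BSA, keeping those conditions for the other analgesics.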